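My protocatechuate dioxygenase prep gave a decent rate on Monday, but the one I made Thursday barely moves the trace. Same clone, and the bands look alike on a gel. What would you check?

I'd suspect iron first, because enzyme without it looks identical on a gel. Before chasing that, assay both preps side by side with fresh protocatechuate and buffer. If Monday's also fails, suspect the assay or storage, and if both work, it was Thursday's reagents.

If only Thursday's is dead, incubate an aliquot with 0.1 mM fresh ferrous ammonium sulfate for 30 minutes on ice, then desalt and assay. Include 1 mM ascorbate for a 4,5-dioxygenase, which needs ferrous iron, but omit it for the ferric 3,4 enzyme.

Should that fail, remake it with iron added at induction, keeping everything cold and free of EDTA.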